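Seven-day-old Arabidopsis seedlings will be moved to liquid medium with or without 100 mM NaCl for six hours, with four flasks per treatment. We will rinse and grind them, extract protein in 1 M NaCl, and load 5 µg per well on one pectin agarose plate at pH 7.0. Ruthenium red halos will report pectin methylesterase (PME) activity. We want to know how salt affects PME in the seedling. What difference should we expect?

Comments: The treatment changes the enzyme's surroundings, but the measurement comes after those surroundings have been replaced. An extract carries enzyme molecules with it and leaves behind the conditions that set their pace. Any regulation that needs those conditions to persist will disappear.

Here the condition is the salt around the cell wall. Both samples meet the same concentrated NaCl during extraction and then work in the same gel. Expect similar halos, which could be misread as showing that PME ignores salt.

In fact, NaCl in the assay raises this activity strongly, and treated seedlings have less methylesterified pectin. Salt probably stimulates the PME already present without adding to it. Keep your comparison as a measure of extractable activity, and revise as follows.

1. Extract with 500 mM KCl, so that controls are not given the salt under test. Load equal buffer volumes, since potassium can also affect PME.
2. Split each extract between gels supplemented with water or 100 mM NaCl, with boiled extract on both. Incubate overnight at 37°C and compare halo areas within each extract.
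3. Check the plant itself by spotting hot-water extracts of its alcohol-insoluble residue, at 5 µg sugar per spot. Probe with the antibody 2F4 for de-esterified pectin, and include a 24-hour harvest, when the rise is clearest.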